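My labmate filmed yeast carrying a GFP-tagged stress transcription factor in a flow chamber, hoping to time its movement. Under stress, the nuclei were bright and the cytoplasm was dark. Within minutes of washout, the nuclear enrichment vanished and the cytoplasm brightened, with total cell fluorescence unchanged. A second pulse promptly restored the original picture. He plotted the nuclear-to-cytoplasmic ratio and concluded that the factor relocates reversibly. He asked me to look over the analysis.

His reading is sound. Nuclear fluorescence becomes suspect when it lingers, since GFP can outlast a degraded partner and apparently remain in the nucleus. Claims of continued presence then need a time-matched blot distinguishing fusion from free tag.

Here the nuclear signal leaves and returns on cue, with the total conserved. Released GFP would not follow the stress pulses, so the moving signal reflects the tagged factor. He should keep his background-corrected ratios, measure the half-times of exit and re-entry across independent cultures, and report reversible relocation.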